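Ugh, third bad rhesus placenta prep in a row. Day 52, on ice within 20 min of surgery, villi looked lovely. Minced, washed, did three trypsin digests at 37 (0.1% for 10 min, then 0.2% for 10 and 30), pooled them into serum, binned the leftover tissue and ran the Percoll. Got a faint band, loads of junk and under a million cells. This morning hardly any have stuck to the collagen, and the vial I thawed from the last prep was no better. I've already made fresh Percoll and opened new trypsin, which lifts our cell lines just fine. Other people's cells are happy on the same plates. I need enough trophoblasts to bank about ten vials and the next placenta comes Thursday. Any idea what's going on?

My best bet is that the cells went in the bin. In rhesus villi this young, the first three digests give mostly junk and a few cells that attach and freeze poorly. The good trophoblasts come off later, probably because surface material has to clear first.

On Thursday, run your three digests, then five more in 0.2% trypsin for 30 minutes each, shaking in about 5 ml per gram of warm HBSS with calcium and magnesium. Add 0.2 mg/ml DNase I so cells don't get trapped in DNA slime. Quench each harvest immediately in 10% serum, keep them separate, and check a drop of each, as the best cutoff may vary. Expect to pool rounds 4 to 8. Keep the tissue until you've counted.

If round mononuclear cells are still coming off in the last round, keep going. If few appear and the villi look intact, try 1 mg/ml collagenase with DNase for 20 minutes. Plenty of cells but mostly dead would mean overdigestion, so shorten the rounds.

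Count before and after Percoll too. A big loss there points to clumping or overloading, so filter at 100 µm, split across gradients, spin with the brake off and check neighbouring layers. If numbers stay low, skip Percoll and lyse the red cells, accepting lower purity.

The thawed vial probably just reflects its poor prep. Freeze Thursday's cells fresh at about a million per vial, plating an aliquot to check attachment and purity at 24 hours. Aim for at least 90% CK7-positive, vimentin-negative cells, since early-round cells often carry both markers and look pure by CK7 alone. Ten vials may take two placentas.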